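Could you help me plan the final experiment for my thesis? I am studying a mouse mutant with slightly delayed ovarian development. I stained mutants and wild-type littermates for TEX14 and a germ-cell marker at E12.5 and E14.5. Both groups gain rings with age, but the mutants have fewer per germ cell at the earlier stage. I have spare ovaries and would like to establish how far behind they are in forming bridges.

Your difference appears at E12.5, when TEX14 has reached only about half of even wild-type bridges. By E14.5, it marks roughly 90%. Both the gain with age and the mutant deficit could therefore reflect slow acquisition of TEX14 by bridges that already exist.

Stain the spare ovaries for RacGAP, TEX14, germ cells and, ideally, membranes. Collect planes at most 0.5 µm apart. Keeping TEX14 out of view, mark each RacGAP ring or bar linking two germ cells, and check it in three dimensions to exclude midbodies and remnants. Do not require TEX14 for inclusion. Only afterward should you grade TEX14 as absent, partial or complete, treating patches as positive.

For each ovary, calculate RacGAP bridges per germ cell and the fraction of those bridges with TEX14. A lower first value supports fewer bridges, whereas a drop in only the second supports delayed maturation. Measure both in all four groups, since my percentages are rough guides from sparse evidence. Until then, label your existing graph "TEX14-positive bridges."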